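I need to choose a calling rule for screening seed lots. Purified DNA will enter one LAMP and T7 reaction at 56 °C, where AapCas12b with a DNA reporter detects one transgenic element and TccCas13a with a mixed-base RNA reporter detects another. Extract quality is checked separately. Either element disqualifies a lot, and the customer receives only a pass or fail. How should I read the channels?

With two enzymes among two reporters, a colour may come from the wrong enzyme. AapCas12b spares poly(U) but can cleave mixed-base RNA, making one element look like two. Labs disagree on whether this shows up in practice, so anyone reporting the elements individually should test the Cas12b target alone.

For that stray signal to mislead, though, the answer must depend on which element is present. Mine doesn't. AapCas12b cuts the reporter only after finding its own target, by which point the lot has already failed. In a clean lot it stays inactive.

I will keep the chemistry as planned, set the usual threshold for each channel from negative controls, and fail any lot that crosses either one.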